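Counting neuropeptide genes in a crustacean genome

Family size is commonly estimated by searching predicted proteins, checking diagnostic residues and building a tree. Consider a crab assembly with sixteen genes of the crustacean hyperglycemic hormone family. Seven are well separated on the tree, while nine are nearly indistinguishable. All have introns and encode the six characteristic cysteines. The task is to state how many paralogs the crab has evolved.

Nearly indistinguishable gene models arise through recent duplication, gene conversion, uncollapsed haplotypes, or the multiplication of a larger element that contains the gene. Large endogenous DNA viruses are such elements. A virus bearing one hormone-like gene contributes another annotation with every insertion, and that gene can pass all the usual checks on splicing, reading frame, motifs and depth.

The count therefore begins outside the gene. Align the regions surrounding the nine loci and, where they match, extend their consensus stepwise to its termini. Annotate the unit with sensitive searches for viral polymerase, capsid and envelope proteins. Map it back, and estimate its abundance as nonoverlapping matched bases divided by unit length. Half the number of junctions with host DNA provides a second estimate.

About nine viral units, each shown to enclose one candidate, would leave seven genes to assess as host paralogs. The viral copies would be reported separately. Candidates in ordinary host sequence remain in the analysis. How often viruses inflate families is unknown, so each assembly needs this direct inspection.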